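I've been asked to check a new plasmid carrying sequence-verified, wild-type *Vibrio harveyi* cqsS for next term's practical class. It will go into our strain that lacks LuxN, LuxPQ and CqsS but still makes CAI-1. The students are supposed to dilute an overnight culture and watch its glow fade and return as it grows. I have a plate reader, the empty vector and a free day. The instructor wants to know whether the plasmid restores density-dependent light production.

My first thought is whether light alone will be enough. It wouldn't be if I were testing a mutation and wanted to say that the kinase was unharmed. CqsS variants such as S374A repress fully from a plasmid despite much weaker autophosphorylation in vitro, so for that claim I would purify the protein and label it with [γ-32P]ATP.

Here the gene is wild type, and the question is whether the culture dims and brightens. Light is the very thing I have been asked about. I am drawing no conclusion about a residue or the enzyme's strength, so an ordinary complementation curve will do.

1. I'll introduce the cqsS plasmid and the empty vector into the deletion strain and pick three colonies of each. Our wild-type strain can show that the medium and reader are working, though its curve needn't match exactly because it has all three receptors.
2. I'll grow overnight cultures at 30 °C, with selection for the plasmid strains, using the medium the class will use.
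3. I'll dilute them 1:1,000 into fresh medium to lower the autoinducer concentration, and load a clear-bottomed, opaque-walled plate with blanks included.
4. I'll read luminescence and optical density every half hour, shaking between readings, until the cultures are dense.
5. After subtracting blanks, I'll divide light by optical density and plot that against density on logarithmic axes. The earliest readings will include light carried over from the overnight culture.
6. I'll look for a dip followed by a rise with the cqsS plasmid, while the empty-vector cells remain bright throughout.

If the plasmid strain never dims, I'll check receptor expression, because cells without the protein stay bright. If all three colonies give the dip and recovery and the vector controls don't, I'll report that the plasmid restores density-dependent light production and freeze stocks for the class.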